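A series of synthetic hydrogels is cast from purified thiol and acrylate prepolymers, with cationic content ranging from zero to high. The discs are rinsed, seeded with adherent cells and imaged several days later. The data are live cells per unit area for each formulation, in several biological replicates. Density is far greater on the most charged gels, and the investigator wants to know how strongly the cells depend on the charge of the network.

Cells encounter both the network and whatever remains inside it after curing. Write density as D(q) = N(q) × S(q), where q is charge, N is density on a clean network and S is the fraction that residues allow.

The measured cationic-to-neutral ratio is therefore R = [N(high)/N(0)] × [S(high)/S(0)].

If strong charge offsets the residues, S(high) stays near one while S(0) is small. R can then reach ten or more with equally good networks. Replication cannot separate the two factors, so S must be changed experimentally.

Dialyze cured discs of every formulation for several days in excess water, renewed daily, extending the time until neutral counts plateau. Seed them alongside rinsed discs, with identical disinfection, washing and equilibration. Calculate R for each treatment and test the charge-by-purification interaction by two-way ANOVA on biological replicates. If R approaches one because D(0) rises, the cells do not require charge.

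The evidence is narrow and residues remain an inferred cause, so recheck stiffness and swelling in case soaking also changed the network.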